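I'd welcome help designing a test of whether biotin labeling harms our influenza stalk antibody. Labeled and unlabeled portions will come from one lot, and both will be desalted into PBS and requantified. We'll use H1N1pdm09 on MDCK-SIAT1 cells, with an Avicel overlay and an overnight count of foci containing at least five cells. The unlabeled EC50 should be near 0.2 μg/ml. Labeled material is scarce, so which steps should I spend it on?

Leftover labeling reagent would be most people's first concern, but your desalting deals with that.

Consider instead that you are rationing an inhibitor across a process with more than one vulnerable stage. The stage that gives an inhibitor its reputation needn't be the one that dominates the measurement. Your antibody is known as a fusion blocker, yet a focus also needs spread. Spend everything on the small inoculum volume and both preparations may look weak, perhaps too weak to give comparable curves. You would also miss any damage to their activity after entry.

Spend it on the overlay first. That can be where a stalk antibody earns most of its potency in a multicellular focus count. Without it the EC50 can climb about tenfold, whereas without preincubation it can stay put.

As the evidence covers a single antibody, use your unlabeled stock to compare continuous and overlay-only exposure in triplicate. If they agree, adsorb virus alone for an hour at 37°C, then add 0.5% Avicel containing either preparation, in eight threefold steps from a final 10 μg/ml. If they disagree, include antibody at every stage for both.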